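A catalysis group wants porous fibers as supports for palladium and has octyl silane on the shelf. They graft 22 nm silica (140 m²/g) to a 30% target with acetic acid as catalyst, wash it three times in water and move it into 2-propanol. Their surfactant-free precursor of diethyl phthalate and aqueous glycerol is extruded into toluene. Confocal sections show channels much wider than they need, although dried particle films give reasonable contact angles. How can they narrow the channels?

Most people would first change the silane dose, guided by contact angle. Following the particles through their preparation shows what that misses.

As alcohol leaves a fiber, the liquids separate and coarsen until particles jam their interface. Channel width therefore records how the particle surfaces behaved during separation.

Those surfaces carry both alkyl chains and unreacted silanols. Grafting sets the chains, while the last aqueous pH sets silanol ionization, which still affects charge in 2-propanol. Three washes after acetic acid leave the dispersion near pH 3, so these particles are only weakly ionized. Contact angles respond too little to reveal this.

Weak charge might seem helpful, since it should lower the barrier to adsorption. Yet with dodecyl silica, raising the pH to 7–8 can make domains roughly tenfold finer. That direction is empirical, and its mechanism is unproven. Two surface properties thus call for two separate controls.

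1. Calculate silane as target fraction × silica mass × specific area × silanol density / Avogadro's number. At 4 silanols/nm², 30% requires 0.28 mmol/g. Graft at 25%, 30% and 35% in ethanol, water and acetic acid at 70 °C.
2. Wash three times in water, then add 0.1 M NaOH until portions read pH 7 and pH 8. This is the decisive step. Avoid overshooting, since silica dissolves above pH 10, and keep an unadjusted reference.
3. Centrifuge and redisperse twice in 2-propanol to 30–40 wt%. Check for near-primary particle size and slightly more negative electrophoretic mobility.
4. Prepare 16 wt% particles in a near-critical mixture, about 43% 2-propanol, 21% diethyl phthalate and 36% aqueous glycerol (30 wt%) by volume. Extrude into toluene.
5. Choose the best combination from center-to-edge confocal measurements.

Octyl chains may reach only micrometer-scale networks, so use the reference to judge the actual gain.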